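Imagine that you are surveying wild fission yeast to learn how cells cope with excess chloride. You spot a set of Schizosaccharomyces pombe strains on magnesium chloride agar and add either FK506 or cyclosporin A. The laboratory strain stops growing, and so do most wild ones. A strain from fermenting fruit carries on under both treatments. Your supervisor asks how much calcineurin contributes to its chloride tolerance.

Delete the catalytic subunit gene, ppb1, in the fruit strain itself. Make two independent mutants, do likewise in the comparison strains, and complement at the native locus if you can. Now spot fivefold dilutions with and without chloride, including drug-treated parents. Three spots lost by the untreated mutant, specifically on chloride, would mean roughly a 125-fold defect.

I would bet on that mutant looking sicker than its treated parent. Why, when two drugs agreed? Each has to get in, stay in, and find enough of its own binding protein. One strain can frustrate both, and the strain next to it on the plate cannot tell you whether that happened. A weak drug effect is probably a floor, provided toxicity elsewhere is not driving it.

Suppose the mutant still outgrows the other mutants. You then need shaken flasks, in triplicate, for up to four days, because superiority on agar may not survive in liquid. We are extrapolating from scant evidence in a different yeast, which is why you make both comparisons yourself.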